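Two nicks, one at each end of a run of repeated genes, can make yeast add further repeats. Yet two strong Cas9 guides may add fewer copies than a strong guide with a weaker partner. Possibly the two ends break together too often for productive repair.

In Raman spectroscopy without added salt, berberine gathers silver particles into clusters that boost its own signal. Raise its concentration far enough and the signal fades, perhaps because surplus charge keeps the particles apart. In each case, the most forceful option lies beyond the most productive one.

**Exercise**

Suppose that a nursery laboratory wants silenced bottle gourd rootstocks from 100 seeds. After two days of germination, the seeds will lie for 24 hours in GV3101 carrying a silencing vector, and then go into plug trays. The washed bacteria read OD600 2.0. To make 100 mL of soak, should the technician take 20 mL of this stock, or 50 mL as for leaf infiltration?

**Solution**

The options differ only in how hard one step is pushed. Extra input helps while it is limiting, but beyond that point it may interfere with the very outcome being sought. Bacterial density corresponds to nicking strength or berberine concentration, and silenced rootstocks to added copies or signal. The larger volume could therefore waste seed while appearing to be the safer choice. There is no pair of guides to unbalance here, so the remedy resembles the chemist's, which is simply to use less.

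The two mixtures have OD600 values of 0.4 and 1.0. Analogy can't rank them, but the limited experience with bottle gourd can: expect most seedlings to be silenced at 0.4, and most to escape at 1.0. Bacterial overload may stress them, though this is unproven. Take 20 mL, and add 80 mL of 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Soak for the day and sow, without adding vacuum or wounding.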